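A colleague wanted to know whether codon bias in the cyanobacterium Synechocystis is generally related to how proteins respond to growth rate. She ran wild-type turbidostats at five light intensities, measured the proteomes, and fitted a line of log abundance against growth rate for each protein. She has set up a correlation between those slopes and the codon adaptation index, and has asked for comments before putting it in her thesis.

The weak point is that every slope comes from one light series. Such slopes mix measurement error with responses peculiar to the experiment, and even their direction often fails to carry over. Her correlation could miss a general trend or point the opposite way.

She should collect all other wild-type, steady-state Synechocystis proteomes with at least a twofold spread in growth rate, including cultures limited by something other than light. With everything expressed as copy fractions, she should fit the natural log against growth rate within each study. Merging the tables first would confuse differences between laboratories with growth. For proteins found in most studies, she should multiply each slope by 1/SE², where SE is its standard error, add the products, and divide by the summed weights.

Next, she should redo the calculation on roughly 100 random sets of conditions at each of several sizes and plot the codon correlation against size. Continued strengthening at the end suggests that noise is still diluting it. If few studies exist, that curve may be inconclusive, and her thesis should say so.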